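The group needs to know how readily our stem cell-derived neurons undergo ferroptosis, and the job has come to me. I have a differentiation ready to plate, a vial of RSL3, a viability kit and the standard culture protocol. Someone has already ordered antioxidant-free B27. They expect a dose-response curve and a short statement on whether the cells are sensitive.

First I must read the entire recipe and leave any β-mercaptoethanol (BME) out of the treatment medium and drug dilutions. Neuronal media often contain about 0.1 mM, so changing the B27 alone can leave enough protection to make sensitive cells look resistant. RSL3 acts below the cysteine supply step, yet BME can still prevent its killing. I will look for other thiols and antioxidants too, and exchange the medium thoroughly to limit carryover.

Experience elsewhere is mixed and the mechanism is unsettled, so I will keep a parallel arm with BME, using the same differentiation, density and other supplements. Vehicle wells will show whether the neurons cope without it.

My series will descend twofold from roughly 2 µM past 1 nM, with a readout at 24 hours. Using each arm's own controls, I will calculate viability as 100 × (treated − blank) / (vehicle − blank). Dividing the EC50 with BME by the EC50 without it gives the protection.

My statement on sensitivity will use the BME-free curve, backed by 1 µM ferrostatin-1 rescue and BODIPY-C11 oxidation in cells lacking GFP.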